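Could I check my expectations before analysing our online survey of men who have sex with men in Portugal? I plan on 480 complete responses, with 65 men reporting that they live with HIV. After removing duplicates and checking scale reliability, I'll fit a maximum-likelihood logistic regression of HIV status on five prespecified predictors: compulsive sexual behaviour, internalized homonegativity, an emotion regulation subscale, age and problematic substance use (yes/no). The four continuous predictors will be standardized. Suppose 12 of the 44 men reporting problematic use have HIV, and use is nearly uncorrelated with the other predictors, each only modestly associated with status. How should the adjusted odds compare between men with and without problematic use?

I'll start from the counts. Among men reporting problematic use, the odds of HIV are 12/32, or 0.375. Among the other 436, they are 53/383, or 0.138, giving a crude odds ratio of 2.7.

Could my handling of the data move that? Deduplication could remove cases from the small group, but I take these counts as final. Checking reliability changes nothing unless items are dropped, and standardizing only rescales the continuous coefficients and shifts the intercept, leaving the yes/no coefficient untouched.

Maximum likelihood can inflate estimates in sparse data, but I have 13 events per predictor and a smallest cell of 12, so bias should be slight. Adjustment also does more than remove confounding: even uncorrelated predictors tend to push an odds ratio away from one. A substantial shift would need strong predictors, though, and these are modest.

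So I expect men with problematic use to have roughly 2.7 times the adjusted odds of reporting HIV, perhaps slightly more. The crude log odds ratio has a standard error of about 0.37, suggesting a 95% interval of roughly 1.3 to 5.6. I would report this as a cross-sectional association in odds, since the prevalence ratio is smaller, about 2.2.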